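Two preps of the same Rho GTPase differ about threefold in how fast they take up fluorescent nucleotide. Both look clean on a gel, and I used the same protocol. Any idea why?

My first bet is a difference in free magnesium or EDTA carried over with the protein. Uptake is limited by release of the bound nucleotide, which magnesium slows strongly. Desalt both preps into the same buffer with 5 mM MgCl2 and compare again.

If the gap remains, they may carry different nucleotides, or different amounts of free GDP that competes with your label. Check the 260/280 or run HPLC, then load both with GDP and desalt.

Also compare fitted rate constants rather than initial slopes. The same rate constant with a smaller amplitude means less active protein, which a gel won't show. Adding excess EDTA drives exchange to completion within minutes, so the plateaus let you compare active fractions. If one is low, gel filter it or remake it, keeping magnesium and GDP present.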